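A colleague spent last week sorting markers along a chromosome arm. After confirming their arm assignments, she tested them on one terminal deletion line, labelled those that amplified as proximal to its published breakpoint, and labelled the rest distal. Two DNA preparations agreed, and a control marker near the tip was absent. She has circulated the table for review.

The proximal calls are not yet supported. A nominally terminal deletion can conceal a reattached distal piece, as wheat 4AL-13 does. Both preparations would contain it, and one tip marker would usually miss it. She should add at least two independent lines broken more distally, one just past her boundary, and accept as proximal only markers present in all of them as well. Markers reproducibly missing from those lines should be placed without relying on her original line. Let the combined patterns establish line content and breakpoint order, treating published fraction lengths as provisional.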